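A modeller of bacterial gene circuits would naturally assume that saturating repressor silences a promoter. Yet T7-family promoters keep expressing, possibly because polymerase slips in after DNA replication, before the repressor returns. Models that ignore this exaggerate repression.

Similarly, an edit at the start of a gene can leave some protein, probably through translation beginning further along. The mutant may then look normal, and the protein be declared dispensable while it is still present. Both errors mistake "reduced" for "absent".

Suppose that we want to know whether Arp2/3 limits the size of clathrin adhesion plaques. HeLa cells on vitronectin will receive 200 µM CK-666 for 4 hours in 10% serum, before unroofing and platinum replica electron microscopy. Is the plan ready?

It also trusts an unmeasured shutdown, whose remainder could mask an effect, although the mechanisms differ.

| Intervention | What persists | Mistake |
|---|---|---|
| Repressor | Transcription | "The promoter is silent" |
| Gene edit | Protein | "The protein is unnecessary" |
| CK-666 | Branched actin | "Arp2/3 barely affects plaques" |

The particular fact to learn is that branched actin stays abundant under CK-666 in 2–10% serum, so the remedy here lies in the medium.

- Hold cells in 0.1% serum for about 18 hours, then give 200 µM drug for 4 hours in 0.1%.
- Compare with identically starved cells given 0.2% DMSO, because low serum alone enlarges flat lattices.
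- Score lattices touching branched networks in each group's micrographs. Trust unchanged plaque size only if most treated lattices have lost those networks.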